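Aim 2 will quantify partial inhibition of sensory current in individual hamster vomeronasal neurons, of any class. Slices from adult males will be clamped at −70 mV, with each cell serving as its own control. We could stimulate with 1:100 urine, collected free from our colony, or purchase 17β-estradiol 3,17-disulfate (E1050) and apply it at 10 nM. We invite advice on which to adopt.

Review: Variation between animals need not trouble you, given the within-cell design.

The choice matters because your endpoint is the difference between two responses. That difference must exceed the instrument's noise, and a stimulus that is cheap, or excites many cells, carries no promise of exciting them strongly.

In mice, urine at this dilution recruits about 40% of neurons but yields only 2–4 pA. Should hamsters behave alike, a 20% inhibition would be under 1 pA, and you would gather many recordings that could not distinguish it from nothing.

I favour E1050, conditionally. In responsive mouse neurons it gives about 500 pA, putting that inhibition near 100 pA. However, the evidence is limited, the reason is unknown, and hamsters may lack an equivalent response. Please add a feasibility stage that applies both stimuli in 5 s pulses, targeting the apical layer for the steroid. Budget generously for screening, as mouse responders make up about 12% at best and sometimes under 1%. Adopt E1050 if it gives repeatable currents of hundreds of picoamperes, and calculate block as 1 − I(drug)/I(control).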